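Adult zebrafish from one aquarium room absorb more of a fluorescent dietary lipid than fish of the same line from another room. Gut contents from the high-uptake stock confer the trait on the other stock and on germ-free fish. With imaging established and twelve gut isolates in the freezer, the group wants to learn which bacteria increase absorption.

The fluorescence in each fish reflects its whole gut community. If one bacterium raises uptake only when a second supplies a nutrient, the signal requires both. Gut contents carry both into any host, whereas a single culture depends on what the host already holds. Germ-free fish lack the helper, and the other stock may too, so either could make the responsible isolate look inert.

It follows that the screen belongs in the high-uptake stock, where helpers would live. Find an antibiotic that abolishes the extra uptake and, by sequencing, depletes the candidates while sparing other residents. Confirm that uptake stays low after withdrawal throughout the assay. Then add one isolate per group, using replicate tanks.

Image untreated and antibiotic-only fish from that same stock alongside them. The fraction restored is (isolate − antibiotic-only) / (untreated − antibiotic-only). Test hits in germ-free fish afterward to see whether they also act alone.

This logic rests on limited mouse work, so pilot the doses. If suppression never lasts, use pools and leave-one-out mixtures in the low-uptake stock.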